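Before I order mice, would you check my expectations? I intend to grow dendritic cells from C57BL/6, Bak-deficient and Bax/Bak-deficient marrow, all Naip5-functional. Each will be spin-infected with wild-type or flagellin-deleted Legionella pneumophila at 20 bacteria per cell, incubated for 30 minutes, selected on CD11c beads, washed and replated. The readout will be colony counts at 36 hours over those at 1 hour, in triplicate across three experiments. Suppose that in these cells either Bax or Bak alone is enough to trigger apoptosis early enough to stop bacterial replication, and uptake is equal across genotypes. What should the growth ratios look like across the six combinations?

Let's draw two brakes on replication. Flagellin triggers Naip5/NLRC4 and caspase-1-dependent pyroptosis, which does not need Bax or Bak. Separately, infection triggers mitochondrial apoptosis, for which we are assuming either Bax or Bak is enough. Either brake can stop growth, so we have to release both.

With wild-type bacteria, Naip5 operates in all three genotypes, including the double knockout. With flagellin-deleted bacteria, we bypass Naip5, but C57BL/6 cells still have both apoptotic effectors and Bak-deficient cells still have Bax. That leaves just one permissive box in our grid.

We should ask whether deleting flagellin could boost growth by itself and inflate what we credit to lost apoptosis. To change the pattern, it would have to let bacteria outrun an apoptotic response that we have stipulated is early enough to stop them. We also measure the apoptosis effect by comparing the same mutant across host genotypes, so any intrinsic advantage is present on both sides. Could lost motility work the other way? Spinning largely overcomes the initial contact defect, and we divide by the one-hour count. Later spread might be somewhat less efficient, but that should affect the size of the increase without abolishing it.

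So we expect ratios around one or below for five combinations: wild-type bacteria in all three hosts, and flagellin-deleted bacteria in C57BL/6 and Bak-deficient cells. Only flagellin-deleted bacteria in Bax/Bak-deficient cells should grow clearly, at a rough estimate tenfold or more by 36 hours. The five low ratios needn't be identical, and we should pool medium with cell lysate so that released bacteria are counted. An unchanged Bak knockout is exactly what redundancy predicts, although showing that Bak alone suffices would need a Bax single knockout. For ordering, most germline double knockouts die around birth, so we will probably want conditional Bax deletion on a Bak-null background or marrow from chimeras.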